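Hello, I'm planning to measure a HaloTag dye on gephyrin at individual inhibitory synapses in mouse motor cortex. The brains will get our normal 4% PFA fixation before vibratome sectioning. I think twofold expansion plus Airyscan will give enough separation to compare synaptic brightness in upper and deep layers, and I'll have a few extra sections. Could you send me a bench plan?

You can drop the protease or hot SDS found in standard protocols. This formulation takes fixed mouse brain to about twice its size without them, and without visible cracking. Start with one of your extras.

1. Image it, then anchor for 1 hour with acryloyl-X (0.033 mg/ml in PBS).
2. Shake it for 30 minutes on ice in PBS with acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each), and 4-hydroxy-TEMPO (20 µg/ml).
3. Gel it in a chamber for 1 hour at 37°C.
4. Trim it and soak in three changes of pure water, 1 hour apiece.
5. Flatten it under a coverslip and reimage, checking landmark spacing and looking for tears.

Please don't skip this pilot or borrow concentrations from elsewhere. Experience varies between labs, and with another recipe unsoftened brain typically splits or distorts in water.

If yours does, pause and review the recipe, fixation and thickness. If it comes through intact, evenly doubled and bright enough to quantify, run the full set without softening.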